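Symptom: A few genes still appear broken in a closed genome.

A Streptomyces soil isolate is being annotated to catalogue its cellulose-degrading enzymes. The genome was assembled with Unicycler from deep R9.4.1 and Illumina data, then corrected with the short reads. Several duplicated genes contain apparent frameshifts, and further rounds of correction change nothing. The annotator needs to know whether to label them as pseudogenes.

Cause: When gene copies are nearly identical, short reads cannot be assigned reliably to one copy. An assembly error there can survive any number of short-read rounds. Long reads anchored in unique flanking sequence can correct it. This is a likely explanation, although the frameshifts could be real.

Remedy: Return to the Unicycler assembly and apply medaka once, selecting the model that fits the basecaller. Follow it with one to four rounds of NextPolish using the Illumina data. Never annotate the medaka output itself. This step typically turns tens of errors into thousands, chiefly homopolymer indels, which NextPolish then clears. The usual outcome is a few remaining errors instead of a few dozen.

Verification: The benefit is not established for Streptomyces, and high GC content can make Illumina coverage uneven. Look for thinly covered stretches, since medaka's mistakes can persist there and cancel the gain. Align the old and new finished genomes, then review each disagreement with both read types, concentrating on repeats and homopolymers, before calling any pseudogene.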